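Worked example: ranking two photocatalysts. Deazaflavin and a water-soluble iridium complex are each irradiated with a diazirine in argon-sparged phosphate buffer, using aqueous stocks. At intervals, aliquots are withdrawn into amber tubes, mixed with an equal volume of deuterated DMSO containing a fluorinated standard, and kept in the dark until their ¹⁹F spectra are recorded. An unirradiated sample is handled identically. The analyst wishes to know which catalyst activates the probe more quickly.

Deazaflavin is underrated when it is illuminated in DMSO-rich solvent, because it converts DMSO to dimethyl sulfone and decomposes sooner. That process requires light. Here the DMSO enters only after irradiation, and the tubes remain dark, so it cannot have influenced the conversion. The ordinary calculation therefore applies. Take R as the diazirine-to-standard integral ratio and R₀ as that ratio in the unirradiated sample, and compute percentage conversion as 100 × (1 − R/R₀). Rank the catalysts using the early aliquots, taken before either reaction is complete.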